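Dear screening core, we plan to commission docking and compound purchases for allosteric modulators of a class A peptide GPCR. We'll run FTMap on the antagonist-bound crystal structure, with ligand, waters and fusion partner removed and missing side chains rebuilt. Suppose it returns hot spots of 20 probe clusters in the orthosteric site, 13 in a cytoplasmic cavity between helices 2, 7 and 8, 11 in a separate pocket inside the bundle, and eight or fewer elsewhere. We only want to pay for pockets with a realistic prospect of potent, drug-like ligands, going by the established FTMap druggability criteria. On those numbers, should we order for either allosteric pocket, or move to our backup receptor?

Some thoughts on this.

What do the usual criteria say? A druggable site needs a main hot spot with at least 16 probe clusters, plus suitable neighbours. Thirteen is borderline, and eleven falls short. Read literally, that would send you to the backup receptor.

Do those cutoffs transfer to this case? I doubt it. They were developed mainly on the principal binding sites of soluble proteins. FTMap also keeps only a limited number of clusters for each probe, so sites compete for them. A GPCR has a large, deep orthosteric cavity that draws many probes. Mapping without a membrane lets lipid-facing surfaces take others. A good allosteric pocket can therefore score modestly. The backup receptor could easily show the same pattern.

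Could the cytoplasmic cavity be a preparation artefact? Removing a fusion partner can expose false pockets, and rebuilt side chains add uncertainty. But the location is reassuring. The cavity by helices 2, 7 and 8 matches the intracellular antagonist site of chemokine receptors such as CCR2, CCR9 and CXCR2. Potent, drug-like molecules bind there. An antagonist-bound structure is also the appropriate state for finding it.

What about the pocket with eleven? I would not reject it on that count either. However, its location is less clear to me. It could be a small water or sodium cavity opened up by stripping the structure. The difference between eleven and thirteen means little, so I would rank the two by anatomy.

I would stay with this receptor and order for the cytoplasmic pocket, keeping the internal one in reserve. I am fairly confident that the cutoffs undersell it, although no map guarantees potent hits. Expect inhibitors rather than positive modulators. Before docking, remap with the orthosteric site masked to define the pocket and its adjoining hot spots. When buying, favour compounds likely to cross membranes, since they must reach the inner face.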